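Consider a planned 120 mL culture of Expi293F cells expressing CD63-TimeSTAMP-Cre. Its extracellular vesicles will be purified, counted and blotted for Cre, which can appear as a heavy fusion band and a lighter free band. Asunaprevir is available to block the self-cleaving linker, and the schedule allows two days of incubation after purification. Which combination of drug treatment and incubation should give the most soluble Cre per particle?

Leave asunaprevir out from transfection through purification. The reason follows from how the free band arises.

Let L be total Cre per particle, f the fraction cleaved at isolation, and g the further fraction of that total released during incubation. A lane containing N particles gives a free band proportional to N × L × (f + g). With equal particle numbers, the lanes therefore compare L × (f + g).

Blocking and washing sacrifices f in the hope of raising L and recovering the cargo through g. In these vesicles, however, g is effectively zero, even over three days at 22 or 37 °C. That leaves:

Free Cre per particle ≈ L × f.

With 3 µM asunaprevir, f is nearly zero too, so even a strong fusion band comes with almost no soluble Cre. Without the drug, cleavage is partial and free Cre is present.

A Synechocystis DnaB mini-intein with C1A and S155D raises L × f further, so substitute it if recloning is possible. Otherwise, run the 120 mL culture drug-free, harvest near 48 hours and delete the two-day incubation.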